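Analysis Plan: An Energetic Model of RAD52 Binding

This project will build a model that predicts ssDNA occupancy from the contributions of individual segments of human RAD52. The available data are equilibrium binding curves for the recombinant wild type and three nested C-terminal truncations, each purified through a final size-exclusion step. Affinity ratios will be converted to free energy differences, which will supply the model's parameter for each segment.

Only affinities from matching ring forms will enter the model. Truncation can enrich closed rings, which may bind approximately tenfold more weakly than open rings, so unseparated samples could assign binding energy to segments that merely affect assembly. SDS-PAGE, intact mass and CD miss this difference.

Because mixtures are not found universally, we will examine every preparation by high-resolution cation exchange and identify its peaks by electron microscopy. We will then remeasure matching pools, preferably open, with trace DNA and calculate ΔΔG = RT ln[Kd(truncation)/Kd(wild type)]. Open fractions will be reported separately.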